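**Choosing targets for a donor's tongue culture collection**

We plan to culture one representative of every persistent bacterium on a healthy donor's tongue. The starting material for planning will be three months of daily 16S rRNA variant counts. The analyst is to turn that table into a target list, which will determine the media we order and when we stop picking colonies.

1. Flag variants that correlate in both counts and proportions, but do not combine them yet. Some tongue variants from different families vary almost identically, and combining them would very likely drop an organism from the collection.
2. Classify flagged pairs with a curated oral database, then BLAST them against whole genomes of those taxa and their neighbors. Log each genome's best full-length matches, since single representative sequences hide differing gene copies.
3. Assign two targets when the variants fit different taxa and cross-match poorly. Copies normally agree at about 99%, so under about 90% is clearly poor.
4. Assign one provisional target when a genome carries both and the daily read ratio stays near its copy ratio. Assign two if the ratio moves beyond counting and technical noise or either variant flourishes alone, because the donor's strains could differ from the reference.
5. Leave similar variants unresolved when no genome carries both, because draft assemblies often collapse copies. Budget for two targets, and sequence the donor's isolates before closing either one.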